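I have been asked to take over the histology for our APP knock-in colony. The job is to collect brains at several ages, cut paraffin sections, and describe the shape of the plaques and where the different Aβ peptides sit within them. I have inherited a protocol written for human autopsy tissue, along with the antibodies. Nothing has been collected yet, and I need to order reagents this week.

I should fix these brains in Bouin's fluid, or else Davidson's. Bouin's is saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1, and I must never let the picric acid dry, because it becomes explosive. After a saline perfusion, each brain goes straight in for a day.

Copying the human protocol is tempting, but human plaques tolerate handling that these plaques may not. Paraformaldehyde followed by formic acid can make knock-in plaques look diffuse and smear or erase their Aβ38 signal. Buffered formalin probably does the same. I could end up describing my own processing.

I will still retrieve with 98% formic acid for four minutes, since citrate can leave Aβ42 barely visible. I need an N-terminal antibody and an Aβ38/Aβ42 double label, because Aβ42 alone looks much the same either way.

Support for all this is qualitative and limited to NL-F and NL-G-F mice, with Davidson's tried only in the latter. So a few animals will each give one hemisphere to paraformaldehyde, imaged at matching settings. Whatever differs between the halves, I won't call biology.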